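When you produce M13 phagemids by superinfecting F-positive E. coli with the gene 3-deleted helper CM13d3, a randomized library of the RECK CC4 helical domain gives titers several logs below those of wild-type CC4 or the empty vector. A pilot with the parent scaffold therefore looks fine, while the same protocol leaves you far fewer copies of each library clone to pan.

For CC4 libraries, electroporate the plasmid pool into F-negative DH5alpha already carrying CM13d3. This restores parent-like titers of roughly 10^10 to 10^11 colony-forming units per mL.

One possible explanation is that phagemids encoding harmful variants reinfect producer cells through F pili. Alternatively, poorly folded fusions may impair growth or phage production, with the rescue coming from the different strain or resident helper. Use this strain and helper together, since being F-negative may not be enough.

Whether other scaffolds or helpers suffer the same drop is not established. For those, superinfect small duplicate cultures of your actual library and its parent side by side, then titer them. Superinfection remains appropriate if the titers are similar and cover the library, as it does for producing empty vector or wild-type CC4 alone. If the library is logs lower, try helper-carrying DH5alpha first, and switch if titer recovers with enough transformants to preserve diversity.

Here is one way to run the method.

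1. Clone the library in TG1 without helper and purify the plasmid pool.
2. Electroporate it into DH5alpha carrying CM13d3. For N equally abundant clones, obtain 3N transformants to retain about 95%. This step can bottleneck very large libraries.
3. After recovery, grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
4. Pellet the cells and titer the supernatant on TG1 with ampicillin selection. Average copies per clone equal titer × volume / N. For tens of millions of clones, 1.5 mL at 10^10 to 10^11 per mL supplies hundreds to thousands of copies each, and you can pan directly from buffered, blocked supernatant.
5. Recover selected phagemids by infecting TG1, purify their plasmid DNA, and electroporate again for the next round.

Judge phage production by the library's own titer. For CC4 libraries, keep F-positive cells for cloning, titering and recovery, and produce the phage by electroporating into helper-carrying DH5alpha.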